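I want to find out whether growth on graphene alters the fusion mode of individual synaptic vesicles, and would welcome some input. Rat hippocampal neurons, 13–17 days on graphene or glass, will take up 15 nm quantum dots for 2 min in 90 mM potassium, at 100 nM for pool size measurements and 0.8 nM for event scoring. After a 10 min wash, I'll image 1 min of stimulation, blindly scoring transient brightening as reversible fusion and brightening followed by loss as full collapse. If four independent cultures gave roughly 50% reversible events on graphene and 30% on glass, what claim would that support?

Let's start with what one dot reports. Inside an acidic vesicle it is slightly dimmed, and it brightens when a fusion pore lets protons out. At 15 nm it cannot pass through a narrow pore, so it stays and dims again after resealing, whereas full collapse lets it escape. Our scoring follows that logic, provided we are usually watching one dot.

So could we be loading several vesicles per terminal? Suppose, roughly, that 100 nM labels 20 to 40 vesicles. Dropping to 0.8 nM is a 125-fold dilution, giving about 0.15 to 0.3 dots per terminal if uptake scales proportionally. With random loading, only around 7 to 15% of labelled terminals would then hold more than one. Saturation at 100 nM would raise that estimate somewhat, but multiple dots tend to show themselves through greater brightness and stepwise loss. To explain a 20-point gap, we would need nearly 30% of the apparent collapses on glass to be misread as reversible on graphene. Even a moderately larger pool on graphene, which our 100 nM measurement would reveal, is unlikely to do that.

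We might also ask whether graphene changes what we can see. It quenches strongly only within a few tens of nanometres, closer than most vesicles will sit, and a monolayer absorbs only about 2% of passing light. Because we score each dot against its own baseline, that small attenuation should not turn a departure into a retained signal.

We could therefore claim that growth on graphene shifts evoked fusion of labelled recycling vesicles towards the reversible, kiss-and-run mode, from roughly 30% to 50% of events under this stimulation protocol. Those are proportions of events, since a retained dot can report more than once. The result would leave open how graphene produces the shift, whether through membrane composition, calcium handling or synaptic maturation.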